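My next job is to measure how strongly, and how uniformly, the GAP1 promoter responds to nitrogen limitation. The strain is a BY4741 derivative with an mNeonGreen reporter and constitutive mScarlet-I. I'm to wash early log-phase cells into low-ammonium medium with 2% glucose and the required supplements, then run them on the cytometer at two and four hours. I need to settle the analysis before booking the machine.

Washing yeast into a poor medium makes me ask which nutrient is going away. If it were glucose, replaced abruptly by no carbon or by minimal ethanol medium, I would distrust this pair of colours. Under those conditions mNeonGreen weakens by different amounts in different cells, even when expressed constitutively, while mScarlet-I stays bright. I would want a revalidated red reporter scaled by forward scatter.

But my cells keep their 2% glucose, and only nitrogen is short. Brief nitrogen limitation with glucose present produces no clear split in pH or reporter signal within eight hours, and my last sample is at four. The red reference can therefore do its normal job of correcting for how much protein each cell makes. New cloning would gain me nothing.

I'll include non-fluorescent cells for background and a reporter culture washed the same way into medium with ample ammonium. After gating singlets and subtracting background, I'll divide green by red cell by cell, then report the median and spread against that control at both times.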